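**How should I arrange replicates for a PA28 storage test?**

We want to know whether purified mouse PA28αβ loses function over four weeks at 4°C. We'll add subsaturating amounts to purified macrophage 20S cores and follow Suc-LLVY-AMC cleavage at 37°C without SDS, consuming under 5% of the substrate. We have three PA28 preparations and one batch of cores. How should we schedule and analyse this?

**Best answer**

Substrate exhaustion is the common concern, but it is negligible at that consumption. You are judging one component by the activity of an assembly, which can fail when something else sustains the signal. In macrophage gradients, PA28 loss can go almost unseen, perhaps because of 19S caps, and LMP7 loss has no consistent signature. Labs' findings vary, so that work calls for both blots and a check with knockouts.

Your wells, however, contain purified cores with PA28 as the only activator. Strong stimulation is well established under those conditions, so use cleavage as planned.

Move aliquots from the freezer to 4°C weekly, then assay all ages together in triplicate wells. Subtract the cores-only rate, divide by the matching day-zero stimulation, and treat the three preparations as your independent replicates.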